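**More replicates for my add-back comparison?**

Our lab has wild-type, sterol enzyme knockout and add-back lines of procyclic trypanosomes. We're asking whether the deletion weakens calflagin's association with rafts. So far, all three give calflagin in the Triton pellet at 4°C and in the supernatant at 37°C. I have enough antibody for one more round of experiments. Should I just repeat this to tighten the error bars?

**Best answer:** Spend the antibody on adding an extraction at about 20°C. Your present conditions push calflagin almost entirely into one fraction whether it is held strongly or weakly, and replication cannot fix that. Partway between them, a weakened association can give way while the wild-type one persists.

The evidence for exactly 20°C is sparse, so first check a few neighboring temperatures with wild type alone. Commit to the one where a soluble band is just emerging.

Next, give all three lines 10 minutes in 1% Triton X-100/PBS at 10⁷ cells/mL, with buffer and block already at that setting. Collect pellets at 1,000 × g for 5 minutes and restore them to the starting volume. Clarify supernatants at 17,000 × g for 10 minutes without changing temperature. Load matching volumes, including both extremes and a cytosolic control.

From three or more biological replicates, test background-corrected pellet/soluble ratios with Welch's t-test. A drop in the knockout that the add-back reverses would tie weaker association to the deletion, although it wouldn't distinguish lipid changes from effects on acylation or anchoring partners.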